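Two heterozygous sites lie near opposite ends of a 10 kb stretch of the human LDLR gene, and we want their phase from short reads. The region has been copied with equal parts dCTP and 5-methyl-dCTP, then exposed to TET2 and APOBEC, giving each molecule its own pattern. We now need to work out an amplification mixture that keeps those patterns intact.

These templates are both enzymatically converted and 10 kb long, so ordinary PCR may fail. Consider what preserving them requires. Deaminated positions pair with A, whereas protected positions pair with G. Methylcytosine also pairs with G, and no further deamination follows. Therefore, incorporating it again cannot change the pattern.

It can, however, rescue amplification, possibly by stabilizing the AT-rich duplex, although the mechanism is unknown. Split the usual 200 µM dCTP into 100 µM dCTP and 100 µM 5-methyl-dCTP, using a compatible uracil-reading, long-range polymerase. Evidence is limited, so run ordinary dNTPs alongside.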